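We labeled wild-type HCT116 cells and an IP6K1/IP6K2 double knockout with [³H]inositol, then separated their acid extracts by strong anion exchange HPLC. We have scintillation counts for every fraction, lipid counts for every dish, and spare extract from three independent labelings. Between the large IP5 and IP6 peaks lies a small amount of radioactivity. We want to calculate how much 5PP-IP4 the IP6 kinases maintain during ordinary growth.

A hasty sum of that region would overstate 5PP-IP4 and understate its loss in the knockout, because three signals contribute.

First comes I(2,3,4,5,6)P5 or its inseparable enantiomer I(1,2,4,5,6)P5, which can rise when IP6Ks are lost. Next comes a peak containing both 5PP-IP4 and, apparently, an unidentified species. Pooling the peaks lets the rise in the first hide the fall in the second.

For the second peak alone, call 5PP-IP4 P and the other species C. Wild type contains P + C, whereas cells without IP6Ks contain only C. Their ratio is R = C/(P + C), so the IP6K-dependent share is P/(P + C) = 1 − R.

1. Confirm that IP6K3, IP7 and IP8 are undetectable in the knockout.
2. Check that both genotypes were labeled in parallel for about five days in inositol-free medium with dialyzed serum, then extracted with cold 1 M perchloric acid.
3. Locate both peaks with standards. Recombinant IP6K1 makes the earlier one from labeled IP6 with ADP, and the later one from labeled I(1,3,4,5,6)P5 with an ATP-regenerating system.
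4. Integrate them separately, rerunning extract with finer fractions if necessary.
5. Divide each peak by its sample's lipid counts.
6. Calculate R for the later peak within each of your three labelings. Multiply the normalized wild-type peak by 1 − R to estimate P, and report the remnant as unidentified.

Expect a strong fall that stops above baseline. Despite rapid pyrophosphate turnover, most of this peak can depend on IP6Ks in untreated cells, so dismissing it as contaminant is also wrong. The remnant alone does not imply surviving kinase activity.

The derivation assumes C stays constant. If it rises, 1 − R underestimates the share. Evidence across cell lines and gradients is thin, and pyrophosphate-poor cells may show a smaller fall, so use your own R.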